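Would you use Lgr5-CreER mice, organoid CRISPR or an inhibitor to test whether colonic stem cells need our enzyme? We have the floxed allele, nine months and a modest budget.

I'd use organoids, but delete your floxed allele instead of using CRISPR. Grow colonic organoids from three floxed mice, deliver adenoviral Cre or TAT-Cre to dissociated cells, and include mock-treated cultures and Cre-treated wild types. Measure organoid formation over three passages, plus Lgr5 expression and EdU incorporation. Genotype at each passage, because undeleted cells can take over and hide a requirement. Allow three to four months, then rescue with wild-type and catalytically dead enzyme.

- Lgr5-CreER is better if you need an in vivo claim and already have the line. Two generations of breeding plus induction take six months or more. Expression is mosaic and colonic recombination is modest, so include a lineage reporter and compare clone persistence with controls.
- CRISPR is the choice for human organoids or for removing a redundant paralog. Use two independent guides.
- An inhibitor is useful supporting evidence if it is selective, but it hits every cell type.

Wnt-rich medium can mask a requirement, so also test the knockouts with reduced Wnt and R-spondin.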